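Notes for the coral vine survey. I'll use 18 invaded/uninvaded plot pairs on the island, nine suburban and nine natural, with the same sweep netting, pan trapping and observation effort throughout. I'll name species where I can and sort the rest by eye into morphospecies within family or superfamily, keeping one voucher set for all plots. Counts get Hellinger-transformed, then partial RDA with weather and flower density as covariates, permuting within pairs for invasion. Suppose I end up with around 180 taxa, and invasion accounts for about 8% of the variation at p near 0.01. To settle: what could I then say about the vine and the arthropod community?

I could say that coral vine invasion is associated with a modest but clear shift in arthropod composition, accounting for about 8% of the variation after adjustment for weather and flower density. Permuting within pairs means that differences between sites don't explain it.

Could sorting by eye create the difference? That would require sorting invaded and uninvaded samples differently, and one voucher set applies the same categories to both. Lumping similar species would mostly blur a real effect, so the conclusion stands.

Hellinger values describe relative abundance, so the result concerns the mix of taxa rather than total numbers or richness. I'll use the RDA scores to identify which taxa shift most.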